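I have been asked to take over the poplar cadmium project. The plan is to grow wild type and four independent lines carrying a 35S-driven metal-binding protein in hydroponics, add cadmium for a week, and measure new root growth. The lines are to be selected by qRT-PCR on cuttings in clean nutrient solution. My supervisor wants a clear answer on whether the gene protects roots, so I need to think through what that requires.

The selection step will only tell me about expression in clean solution, whereas my conclusion concerns roots sitting in cadmium. I know that a 35S transgene in Arabidopsis can be strongly expressed on normal medium yet lose much of its transcript under salt, and that this likely masks a real benefit. That does not establish the same behaviour for poplar in cadmium, but it gives me cause to look.

I will therefore set aside treated and untreated cuttings of every line and wild type, with three biological replicates each. Their roots will be harvested during the assay week, at the same cadmium dose used for the growth measurements. I need reference genes that hold steady in cadmium, since shifting references would distort the comparison.

For each sample, ΔCt = Ct(transgene) − mean Ct(references). Then retention = 2^−(cadmium ΔCt − clean ΔCt), so one extra cycle means half the transcript remains. I will weigh any decline against the spread among replicates.

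My supervisor will get retention and root growth side by side. I will report no benefit as inconclusive if expression falls across lines, and reserve "ineffective" for a gene whose transcript persists.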